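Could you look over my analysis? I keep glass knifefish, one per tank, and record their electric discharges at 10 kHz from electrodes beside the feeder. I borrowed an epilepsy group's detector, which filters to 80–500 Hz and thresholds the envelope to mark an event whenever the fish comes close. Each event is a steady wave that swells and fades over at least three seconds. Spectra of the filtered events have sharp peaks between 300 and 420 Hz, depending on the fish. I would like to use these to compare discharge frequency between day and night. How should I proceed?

You can keep reading the frequencies from your filtered events.

The detector does need care in its original use. Brain oscillations may last only a few hundredths of a second, which makes their spectra tens of hertz wide. A burst centered below 80 Hz can then trigger detection, while the filter removes its true peak. Such events have to be measured on the unfiltered signal, with a search extending below the band.

Yours last for seconds. A steady wave of that length has a spectral width on the order of a hertz or less, and your narrow peaks lie far from both filter edges. They cannot be the spectral shoulder of a brief, slower burst, so the ordinary analysis will do.

1. Take the central two seconds of each filtered event. Drop any segment in which the amplifier clipped.

2. Apply a Hann window and compute the power spectrum. Two seconds gives bins spaced 0.5 Hz apart.

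3. Record the frequency of the discharge peak within your existing band, along with the fish's identity and the time.

4. Add the water temperature at that time. Discharge frequency rises with temperature, so a tank that warms under the lights could produce a day and night difference by itself. Hold temperature steady or include it in the analysis.

5. Calculate a daytime median and a nighttime median for each fish, preferably over several days. Note how many events support each value, since these fish are more active in the dark.

6. Subtract the day value from the night value for each fish, and report the mean difference with a confidence interval. Your sample size is the number of fish, because repeated visits by one animal are not independent.

Describe the result as discharge frequency near the feeder, since that is where you sampled it.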